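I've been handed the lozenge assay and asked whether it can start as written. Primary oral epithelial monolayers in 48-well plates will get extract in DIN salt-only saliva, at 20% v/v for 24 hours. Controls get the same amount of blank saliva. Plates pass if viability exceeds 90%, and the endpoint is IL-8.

Even the controls have a fifth of their medium replaced, and nothing shows what that does. An active control shrinks any effect in the same direction. I'm reminded of CLR03, a supposedly inactive drug analogue that can harm fibroblasts, lowering their signal until real inhibition looks weak.

Here a stimulating blank could make me clear an irritant lozenge. A viability check would catch CLR03, but it won't help me: salt-only saliva at 5–20% can lift IL-8 as much as 15-fold in fully viable monolayers. Nobody knows why, and the size is uncertain.

So I'll titrate blank from 1 to 20% against medium first, taking the highest level within a limit fixed in advance. Failing that, I'll try qualifying 3D tissue, where saliva doesn't consistently raise IL-8.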